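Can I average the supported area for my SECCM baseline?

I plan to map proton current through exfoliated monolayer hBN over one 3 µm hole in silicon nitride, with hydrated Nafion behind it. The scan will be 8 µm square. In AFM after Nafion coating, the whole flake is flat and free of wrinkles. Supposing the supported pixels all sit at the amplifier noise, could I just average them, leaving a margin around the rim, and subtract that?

Yes, average the settled current from those supported pixels and subtract it from the readings over the hole. Flat hBN on intact silicon nitride is a valid blank.

That kind of average becomes inflated when wrinkles run from a Nafion-backed hole, including one outside the scan, and carry proton current across the support. Your AFM covers the entire flake after coating and shows no wrinkles, so there is nothing of that sort to trace or mask. Keep your margin around the rim and use all the remaining supported area.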